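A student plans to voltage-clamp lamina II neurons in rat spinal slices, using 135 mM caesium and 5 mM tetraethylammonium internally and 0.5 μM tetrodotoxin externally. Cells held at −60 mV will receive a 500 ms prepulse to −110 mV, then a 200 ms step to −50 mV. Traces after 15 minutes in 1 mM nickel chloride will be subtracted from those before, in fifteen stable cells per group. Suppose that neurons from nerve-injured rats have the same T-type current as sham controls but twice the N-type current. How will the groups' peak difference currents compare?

Let's follow the current from the channels to the subtraction. At −60 mV many T-type channels are inactivated, and 500 ms at −110 mV recovers most of them. The prepulse makes N-type channels available too, but they carry calcium only if they open. Stepping to −50 mV opens T-type channels, while appreciable N-type activation needs roughly −30 mV or above. Tetrodotoxin removes sodium current, and caesium and tetraethylammonium suppress most potassium current.

Next we add nickel. At 1 mM it blocks both T-type and N-type channels, so could the extra N-type current end up in our difference trace? Subtraction captures only current that was flowing beforehand, and the N-type channels were almost all shut. Doubling that tiny contribution adds very little.

Could a poorly clamped dendrite reach N-type threshold? We would need an error of around 20 mV. Roughly 100 pA through 20 MΩ gives only 2 mV at the soma, and large dendritic escape is unlikely with this small current in small neurons. It would show up as a delayed, abrupt response.

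We therefore expect essentially equal peak difference currents in the two groups. Both reflect T-type current, and the doubled N-type current goes undetected at this test voltage.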